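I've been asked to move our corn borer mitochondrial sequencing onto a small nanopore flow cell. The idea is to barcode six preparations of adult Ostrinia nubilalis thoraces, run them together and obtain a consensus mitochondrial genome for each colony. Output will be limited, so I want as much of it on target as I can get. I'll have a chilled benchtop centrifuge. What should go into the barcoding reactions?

The natural first attempt is to clear the debris at 1,000 × g, spin at 6,000 × g and call that pellet mitochondria. With this moth, that would fill my pores with nuclear DNA. Changing the sequencer doesn't change what is in the tube. I need the liquid above that pellet, because at 13,000 × g it yields material with hundreds of times more mitochondrial DNA per unit of nuclear DNA.

For each preparation, then, I'll grind three thoraces in 1 mL of cold buffer (0.32 M sucrose, 1 mM EDTA, 10 mM Tris-HCl, pH 7.8). I'll spin at 1,000, 6,000 and 13,000 × g, for 10 minutes apiece at 4 °C, carrying the supernatant forward after the first two.

I also have to meet the kit's input requirement, and the middle spin costs some mitochondrial DNA. I'll measure the yield and combine replicate preparations from a colony if it runs short. Only DNA from the 13,000 × g pellets will get a barcode.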